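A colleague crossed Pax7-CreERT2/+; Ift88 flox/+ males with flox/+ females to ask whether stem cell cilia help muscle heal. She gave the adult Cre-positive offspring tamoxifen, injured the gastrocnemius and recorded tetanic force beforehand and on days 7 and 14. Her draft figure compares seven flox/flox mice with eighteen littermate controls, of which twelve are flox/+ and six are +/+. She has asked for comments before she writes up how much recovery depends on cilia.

The most important revision is to split the control group. The twelve flox/+ mice have had one Ift88 copy deleted in their stem cells, which can leave both ciliation and repair partway between normal and knockout. Averaging them into the controls moves the reference toward the knockouts.

The apparent effect equals the true effect multiplied by (1 − ph), where p is the heterozygous share of the controls and h is their deficit as a fraction of the knockout deficit. Here p is 2/3. If h were 0.5, her figure would miss a third of the effect.

She should express force relative to each mouse's baseline and compare the seven knockouts with the six +/+ mice. The heterozygotes belong in a third column, from which she can estimate h as (control − heterozygote)/(control − knockout). That estimate is worth reporting because little evidence exists on its size.

She may be reluctant to give up so many controls, but tripling the group with heterozygotes actually loses power once h exceeds roughly 0.3. A nonsignificant gap between flox/+ and +/+ would not rule that out.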